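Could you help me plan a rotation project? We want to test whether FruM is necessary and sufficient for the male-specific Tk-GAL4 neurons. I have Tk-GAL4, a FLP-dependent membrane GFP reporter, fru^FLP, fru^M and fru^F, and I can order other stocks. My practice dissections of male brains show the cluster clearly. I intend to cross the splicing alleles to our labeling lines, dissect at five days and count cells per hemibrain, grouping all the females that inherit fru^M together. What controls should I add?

Change the experimental females to fru^M/fru^4-40, and do not pool carriers. Over that deficiency, one fru^M copy gives the male complement of roughly five or six cells per hemibrain. Over a wild-type allele it gives fewer, for reasons that remain unresolved, so pooling could make FruM look insufficient.

1. Order fru^4-40 and build it into your labeling stock. Allow time to recombine it with third-chromosome transgenes.
2. Replace fru^FLP with Otd-nls:FLPo. The knock-in is hypomorphic, so it stands in for neither a normal allele nor the deficiency. Recognize your cells by their projections and FruM staining.
3. Test sufficiency with fru^M/fru^4-40 females and necessity with fru^F/fru^4-40 males.
4. Include females without fru^M, plus +/+, +/fru^4-40 and fru^M/fru^4-40 males. If you keep fru^M/+ females, give them their own group and estimate their shortfall in a pilot.
5. Compare complete genotypes by ANOVA with Tukey's test, recording faint cells because weak labeling can resemble cell loss.
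6. Trace the neurons, register them to a standard brain and compare the volumes of the main projections.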